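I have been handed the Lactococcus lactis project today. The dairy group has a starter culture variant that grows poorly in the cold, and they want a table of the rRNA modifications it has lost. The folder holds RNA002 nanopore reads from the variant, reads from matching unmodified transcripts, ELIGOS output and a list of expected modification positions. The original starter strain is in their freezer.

These calls arise because a modified nucleotide can disturb the pore current enough to cause basecalling errors. Several neighbouring bases shape that current together, so one modification can be conspicuous in one place and invisible in another. If I simply subtract the calls from the expected list, I will report invisible sites as lost.

Nor can I sort sites by chemistry. In E. coli, this workflow normally finds 23S m6A2030 and misses m6A1618. Experience differs among labs even there, and I cannot carry that pattern into Lactococcus. My main job is therefore to grow the original starter, process it identically and check for myself which positions show up.

For thresholds, I will divide the native error-to-correct ratio by the transcript's and initially require at least 2.5, with adjusted P no greater than 0.00001. I can tune these on established sites in the parent. I should also look roughly five bases each way, since errors spread and a nearby call may belong to the expected site.

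Then I can sort the variant's blanks. Anything thinly covered or also blank in the parent goes down as undetermined. Anything well covered and called in the parent becomes a possible loss or reduction.

For those, I want the three error rates side by side. If the variant resembles the transcript, loss is supported. If it falls between transcript and parent, I suspect partial modification. If it resembles the parent, it probably just slipped under my cutoff. I will not turn these semiquantitative rates into percentages modified.

Finally, I will examine the responsible genes and promoters and request oligonucleotide mass spectrometry, ideally with knockout and complemented strains. The undetermined positions need a separate approach, such as mass spectrometry or CHEUI for m5C, and my table must make clear that they remain open.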